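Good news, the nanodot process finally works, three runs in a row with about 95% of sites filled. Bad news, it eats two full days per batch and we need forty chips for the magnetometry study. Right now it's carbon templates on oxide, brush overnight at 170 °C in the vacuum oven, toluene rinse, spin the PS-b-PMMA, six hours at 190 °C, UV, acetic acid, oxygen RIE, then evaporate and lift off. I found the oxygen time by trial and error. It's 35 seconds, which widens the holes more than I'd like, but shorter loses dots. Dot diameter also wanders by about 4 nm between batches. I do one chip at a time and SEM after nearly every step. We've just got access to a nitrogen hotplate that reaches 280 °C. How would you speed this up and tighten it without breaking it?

I'd move both bakes to the nitrogen hotplate and process chips in batches, which should get you to about eight chips a day. Change one step at a time, with an old-recipe chip alongside.

Start with the brush at 250 °C for 10 minutes, followed by the usual rinse. Check that thickness and contact angle match the overnight result on flat witnesses of both carbon and oxide, since one brush can behave differently on each. Then try the block copolymer at 230 °C for 5 to 10 minutes, going to 240 °C if ordering is incomplete. Purge before heating and cool under nitrogen, since oxygen degrades the polymers, and make sure the carbon has already been baked hotter than this. If either step disappoints, keep the oven for it and load all the chips together.

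The 35 seconds is probably clearing brush and residual PS beneath the pores, so shorter etches leave some closed. If your brush leaves the walls PS-wetting but the oxide PMMA-wetting, PMMA coats the floor and its attached PS can form a plug tens of nanometers thick, which acetic acid won't remove. Keep that time until the bakes are settled. Then try lower pressure, around 5 to 10 mTorr, with enough bias to etch directionally, and bracket the time again, judging by dots after lift-off. If the holes still widen too much, check the residue in a cross section. A slightly thinner film or more neutral floor may reduce it.

That etch is also my first suspect for the 4 nm wander, followed by template diameter and film thickness. Clean and season the chamber identically, use the same carrier and loading, and track the rate on a PS witness. Measure holes before and after RIE for a few batches. If they already differ beforehand, look at the templates, fill and UV dose.

Otherwise, keep SEM to incoming templates and finished dots. The beam crosslinks polymer and deposits carbon, so do intermediate checks on a sacrificial chip.

Prove the new recipe on three or four chips, then run five batches of eight to ten, including spares. Better still, coat and anneal one large piece and dice it afterward. Mount chips near normal incidence in the evaporator, and spread each magnetometry condition across batches so drift can't mimic a trend.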